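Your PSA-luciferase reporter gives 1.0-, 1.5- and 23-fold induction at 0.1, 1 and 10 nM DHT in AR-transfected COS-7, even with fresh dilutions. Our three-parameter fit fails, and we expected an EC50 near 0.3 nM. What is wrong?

My best bet is that nothing is wrong with your DHT. In transfected COS-7, the natural PSA promoter can be almost silent at 1 nM yet strongly induced at 10 nM. A reporter's EC50 depends on its promoter and can lie far above what receptor affinity suggests, perhaps here because several weak response elements must cooperate. This varies between labs, so check it by running a tandem-element reporter such as GRE2-TATA-Luc with the same dilutions. If that responds well at 1 nM, the promoter is the likely cause, and the tandem reporter will suit low-dose work better.

The fit fails because three points with no upper plateau cannot define an EC50. A three-parameter model also fixes the Hill slope at one, allowing at most a tenfold rise above baseline per tenfold dose step, and yours is 44-fold. Add 2, 3, 5, 30 and 100 nM, and refit once you have both plateaus, letting the slope vary.

If both reporters are weak at 1 nM, the stock may be wrong or DHT may be sticking to plastic. Make a new stock from powder, dilute in ethanol in glass, and add each 1000-fold concentrate directly to complete medium. Compare old and new DHT alongside R1881, if available, in your usual and 2% charcoal-stripped serum, reading at 18 to 24 hours. Improvement in low serum suggests binding, while normal R1881 with persistently weak DHT suggests metabolism.

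If everything remains shifted, check that no antiandrogen is present, sequence the AR plasmid for ligand-binding domain mutations and try a verified wild-type prep.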